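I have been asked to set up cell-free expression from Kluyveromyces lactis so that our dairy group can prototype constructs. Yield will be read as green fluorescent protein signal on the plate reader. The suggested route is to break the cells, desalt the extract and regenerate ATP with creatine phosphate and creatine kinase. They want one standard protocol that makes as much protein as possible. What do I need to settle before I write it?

I should choose the lysate treatment and the energy source together, by trying fructose-1,6-bisphosphate (FBP) and creatine phosphate in both crude and desalted extract. In crude Pichia pastoris DSMZ 70382 lysate, FBP makes about twice as much green fluorescent protein, whereas creatine phosphate leads in gel-filtered lysate. That reversal could reflect filtration, or differences in reporter, readout or batch. My yeast is different, so this is a reason to check. Desalting everything could hide my best option.

I will borrow the Pichia preparation as a starting point. Washed cells go into 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors at 1 mL per gram. I will bead-beat them cold with 0.5 mm zirconia beads, initially for two 15-second cycles, and clarify for five minutes at 1,500 g and ten at 8,000 g.

Next comes the step that matters most. I will split that single lysate, desalt one half and match the concentrations. Both halves then get yeast tRNA to 5 µg/mL and RNase inhibitor to 150 U/mL.

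Reactions will hold 35% lysate, 60 mM HEPES, 141.5 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates, 0.1 mM amino acids, 0.25 mM spermidine, 5 µM polyG, 1 mM DTT, T7 RNA polymerase and one reporter template. Each gets either 40 mM FBP or the suggested creatine phosphate and kinase. I will omit NAD, which depresses yield in crude Pichia lysate, along with cyclic AMP and phosphate, which show no benefit there.

All four pairings go on one plate, in triplicate, with no-template controls. I will use a few magnesium acetate levels, including 7.6 mM, since the pairings may have different optima. The one with the highest background-corrected yield becomes our standard protocol.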